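Ten minutes in 50 µM biotin is enough for the enzyme UltraID to tag nearby proteins in a cell line. Primary T cells can show nothing after that pulse, possibly because their own enzymes compete for biotin, yet label over hours with tenfold more. A setting inherited from a responsive system can conceal a real capacity elsewhere.

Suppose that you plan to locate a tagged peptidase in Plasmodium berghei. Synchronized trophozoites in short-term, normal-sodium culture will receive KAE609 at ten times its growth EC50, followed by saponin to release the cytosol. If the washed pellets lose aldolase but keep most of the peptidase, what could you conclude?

Both the dose and its confirmation come from responses other than the one being judged. Whatever needs more input will then be recorded as unable to respond. As with the brief biotin pulse, the treatment could simply be too mild, leaving cytosolic peptidase to pass as organellar.

In P. falciparum, a cytosolic enzyme can require 1 µM for complete release although aldolase leaves at lower doses. The reason is unknown, and P. berghei needs its own check before you assign a location.

1. Validate the saponin lot for drug-dependent aldolase release. If aldolase stays, examine stage and lot first.
2. Treat for two hours with vehicle, 100 nM and 1 µM, then add saponin to 0.05%.
3. Confirm that soluble organellar markers remain.
4. Interpret the 1 µM pellet, adding doses if retention is still falling.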